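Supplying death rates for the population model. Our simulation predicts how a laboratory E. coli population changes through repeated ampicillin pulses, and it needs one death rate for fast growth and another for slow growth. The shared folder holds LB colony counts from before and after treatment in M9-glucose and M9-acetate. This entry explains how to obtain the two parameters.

1. Recount before fitting. LB plates can miss most wall-damaged survivors of fast growth while recovering slow-grown ones, exaggerating the difference between rates.
2. Repeat the treatment, wash, and make at least three tenfold dilution series in each culture's own drug-free medium, where damaged cells can recover.
3. Once no further wells turn turbid, read a most probable number table. Calculate the average death rate as −ln(after/before)/time, counting both samples this way.
4. Reuse plate data only where parallel plates match liquid counts, since agreement in one medium cannot validate the other.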